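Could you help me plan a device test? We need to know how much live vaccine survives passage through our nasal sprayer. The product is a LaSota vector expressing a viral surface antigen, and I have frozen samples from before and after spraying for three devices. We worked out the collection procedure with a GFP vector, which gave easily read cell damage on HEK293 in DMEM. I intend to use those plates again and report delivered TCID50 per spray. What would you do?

Settle the indicator cells before thawing those samples. The GFP vector tells you little about how visible your product will be. On HEK293, a vaccine construct may produce only isolated rounded cells, and with eight replicates and tenfold steps, every overlooked well takes about a quarter off the titer. Your sprayer could appear to underdose. DF-1 is a poor fallback because it may show no visible change.

1. Plate adherent Vero cells at 15,000 per well in 100 µL of serum-free VP-SFM supplemented with glutamine.
2. The following day, exchange the medium for 100 µL of tenfold dilutions of spare product, with eight wells per dilution and 1 µg/mL TPCK-trypsin. Give mocks identical trypsin.
3. Hold at 37°C and examine on days 4 and 7. Count aggregates of rounded cells or monolayer disruption that mocks lack. Your product's clumps may be smaller than the reporter's.
4. Run this pilot in triplicate beside your HEK293 setup. The evidence for Vero is narrow and does not separate cell effects from medium effects. Choose the pairing with clear, early damage, the highest titer and healthy mocks.
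5. To check your calls, add 100 µL of Alamar blue diluted 1:10 in PBS after final scoring. Four hours later, subtract absorbance at 600 nm from that at 570 nm. Infected wells read low, so put the cutoff below every mock.
6. Titrate the paired device samples together in triplicate, using the product as the positive control.
7. Calculate log10(TCID50/mL) = x + d(S − 0.5) − log10(V). Here x is the log10 reciprocal of the last fully positive dilution, d is 1, V is 0.1 mL, and S totals the positive fractions from that dilution onward, inclusive.
8. Multiply the sprayed sample's titer by the spray volume in mL, correcting for any collection dilution.

Expect a coefficient of variation around 35%, so small losses will be hard to resolve. Confirming antigen expression needs a separate, antigen-specific assay.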